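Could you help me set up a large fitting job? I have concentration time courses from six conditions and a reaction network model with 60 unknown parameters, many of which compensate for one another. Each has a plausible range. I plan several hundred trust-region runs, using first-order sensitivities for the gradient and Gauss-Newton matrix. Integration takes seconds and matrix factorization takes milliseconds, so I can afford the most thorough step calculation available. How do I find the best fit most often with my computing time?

Restrict each step to the plane of the gradient and Newton direction. Although you can afford to solve the full subproblem exactly, doing so usually buys fewer successful runs per gradient evaluation. Your matrix only approximates the curvature, and a step free to use all 60 dimensions is probably more exposed to its mistakes.

Keep your plausible ranges as bounds. Given gradient g, approximate Hessian B and radius Δ, do the following.

1. Record in v each parameter's distance to the bound that −g points toward. Form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
2. Calculate −H⁺ĝ by SVD-based least squares, which copes with singular matrices. If H has a negative eigenvalue beyond roundoff, use the eigenvector of the most negative one instead.
3. Orthonormalize that vector and ĝ to make Q, keeping one column if they are parallel.
4. Find the q that minimizes ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ ≤ Δ, and propose DQq.
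5. If the proposal leaves the bounds, compare its truncated version, its reflected version (reflecting repeatedly if needed) and the constrained gradient step. Take the largest predicted decrease, and refuse any predicted increase.

For a further gain, update a BFGS matrix in the background and move to it permanently once the radius has stayed unchanged for 50 consecutive iterations. This often helps modestly but can hurt, and the threshold may not suit your model. Using BFGS or SR1 throughout often finishes sooner but misses the best fit more often.

Other groups have had mixed results, so run both solvers on one small set of starts first. Count runs within two negative log-likelihood units of the best value either finds, then divide by each solver's total gradient evaluations. Look at the counts too, since quick exits can conceal lost successes. Track unchanged radii and indefinite matrices, and choose the full solver if it plainly comes out ahead.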